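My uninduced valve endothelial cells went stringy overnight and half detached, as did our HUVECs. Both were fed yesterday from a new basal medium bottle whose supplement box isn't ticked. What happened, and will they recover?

They most likely got basal medium without its supplements. Losing serum and growth factors can make endothelial cells retract and detach overnight, and two cell types failing together points to the shared bottle.

Refeed now with warm complete medium from a different, trusted bottle. Be gentle, skip the wash and don't passage them today. Then look for the supplement kit, since an unopened one all but settles it. If the supplements did go in, check that it's the right basal medium and look for cloudiness or an odd colour, discarding the cultures if they're contaminated.

The attached cells have a fair chance, with the HUVECs likelier to bounce back. Judge them at 48 hours:

- If they're flattening into cobblestones, carry on, and allow a passage before using them.
- If they're healthy but sparse, replate into a smaller coated vessel, as they recover better with neighbours.
- If they're still stringy or detaching, thaw replacements.

Check the valve cells for VE-cadherin and SMA before trusting them as uninduced controls, because stress and low density can push them towards EndMT. I'd repeat any experiment that was under way, including induced wells fed from that bottle. Set the bottle aside with a label so nobody else uses it.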